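When you use soft agar to ask whether a drug makes cells anchorage independent, the serum they receive before harvest can decide the result. You might expect a competent line to grow whenever the agar contains 10% fetal bovine serum (FBS). Yet untreated LS174T colorectal cancer cells grow in agar after culture in 10% FBS and grow poorly after about five days in 3%, even with 10% in both agar layers. The evidence for this serum dependence is anecdotal, and whether it extends to other lines, serum levels or durations isn't established.

This matters when you treat in reduced serum. After four days in 3% FBS with 5 ng/ml SN-38, the active metabolite of irinotecan, a subpopulation of LS174T cells forms colonies in agar, while serum-matched untreated cells form few or none. That looks like a newly acquired ability, but the drug may only preserve or restore one the cells already have. The cause of the low baseline isn't established. Low serum could suppress anchorage-independent growth, reduce viability or leave cells more easily damaged at harvest.

Whatever the cause, an extra control is cheap, so run two untreated controls, one in your treatment serum and one in 10% FBS. Make 10% FBS your default preculture for showing what the parental line can do. For LS174T, that control is working if it reliably forms colonies within 10 to 20 days. Keep the serum-matched control too, because it is still the right comparison for the drug's effect under your treatment conditions.

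Harvest every arm identically and plate equal numbers of viable cells, using 5,000 per well of a 96-well plate. Don't rely on colony formation on plastic to explain a failure in agar, because the two can run in opposite directions. Among LS174T cells that survive SN-38, the large, mostly senescent fraction grows worse on plastic but better in agar than the small, dividing fraction.

Let the two controls decide the next step. If they form similar numbers of colonies in agar, the usual design of treated cells and a serum-matched control is enough for that line and schedule. If the low-serum control falls short, keep both controls, add a drug arm in 10% FBS, and claim a gain over the line's normal ability only if that arm outgrows the untreated 10% FBS control.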